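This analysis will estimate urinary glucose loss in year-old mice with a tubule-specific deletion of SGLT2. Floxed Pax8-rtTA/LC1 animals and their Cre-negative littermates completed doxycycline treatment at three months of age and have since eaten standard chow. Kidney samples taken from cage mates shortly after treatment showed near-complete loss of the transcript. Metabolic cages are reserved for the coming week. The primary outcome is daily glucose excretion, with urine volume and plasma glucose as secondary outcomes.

A result obtained too soon after induction would understate the transporter's contribution, because tubular cells can go on using previously made protein for weeks. That concern applies chiefly to collections in the first month or so, when cortex may remain well supplied despite low mRNA. This cohort finished treatment nine months ago, far beyond that window. Collection will proceed on the reserved dates, without further induction or a pilot series to time protein loss.

1. Animals will spend three days adapting to the cages on their usual food. Both genotypes will be represented in every run, and staff will work from coded identifiers.

2. Urine will be collected over 24 hours, with body weight, food intake and water intake recorded. Spilled or food-contaminated samples will be excluded before the codes are opened.

3. Plasma and kidneys will be taken at a consistent time of day. A standard cortical immunoblot will document knockout efficiency.

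4. Glucose and creatinine will be assayed in urine and plasma. Samples above the calibration range will be diluted and measured again.

5. Daily excretion will be calculated as urinary glucose concentration multiplied by 24-hour volume. Glucose relative to creatinine will serve as a sensitivity analysis for collection error.

6. Log-transformed excretion will be modeled with genotype and sex as predictors, accounting for litter. The effect will be reported as a knockout-to-control ratio with a 95% confidence interval, alongside individual values.

7. Secondary outcomes will be compared using the same predictors. Plasma glucose will also help show whether the groups are likely to differ in filtered load.

The estimate will be read directly as the effect of established SGLT2 deletion in mice of this age on standard chow. It needs no allowance for protein made before induction.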